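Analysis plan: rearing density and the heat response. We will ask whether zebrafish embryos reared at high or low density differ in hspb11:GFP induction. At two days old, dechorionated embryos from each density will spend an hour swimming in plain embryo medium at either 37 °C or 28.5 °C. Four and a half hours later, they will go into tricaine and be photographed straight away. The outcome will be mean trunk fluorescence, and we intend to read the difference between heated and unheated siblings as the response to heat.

The ordinary comparison of heated and unheated embryos is valid for this design. Tricaine produces a false negative with this reporter when a routine dose is present during the hour of heating. Our embryos spend that hour in plain medium and meet the anesthetic only at photography, when GFP has already accumulated. No additional anesthetic groups are needed.

The work will proceed as follows.

1. We will divide each clutch between the two densities, then assign 20–30 embryos from each density to each temperature. Splitting clutches keeps parentage from being mistaken for an effect of crowding.

2. All groups will receive the same transfers and recover at 28.5 °C. Start times will be staggered so that the interval before imaging is equal.

3. Each group will enter 643 μM buffered tricaine just before photography, for the same length of time. Illumination, exposure and orientation will be fixed, with settings that avoid saturating the brightest trunks.

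4. An analyst blind to treatment will outline each trunk, measure its mean intensity and subtract the local background. Dead, damaged or out-of-focus embryos will be excluded and counted by group.

5. For every clutch and density, we will calculate induction as mean heated fluorescence minus mean unheated fluorescence. We expect a clear rise at low density, which serves as the positive control. If neither density responds, we will check the bath and the imaging before repeating the run.

6. We will subtract low-density induction from high-density induction within each clutch. Independent clutches will be the replicates, since embryos sharing a dish also share its conditions.

We will anesthetize for photography as usual and report the average difference in induction, with its confidence interval, as the effect of rearing density.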